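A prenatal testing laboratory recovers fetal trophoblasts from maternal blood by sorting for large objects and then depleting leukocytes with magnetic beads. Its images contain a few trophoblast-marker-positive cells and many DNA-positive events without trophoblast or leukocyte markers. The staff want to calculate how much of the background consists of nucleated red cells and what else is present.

Start from what survives. The sorter selects by size, and the magnet removes by surface antigen. A nucleus stripped of cytoplasm can pass both. The DNA-positive, trophoblast-marker-negative total is therefore

T = leukocytes + erythroblasts + megakaryocytes + bare nuclei + unclassified events.

Subtracting leukocytes leaves four terms, so calling the difference erythroblasts could inflate them severalfold. More surface antibodies cannot measure the bare nuclei, which may be the largest term.

Their envelopes do carry mannose-containing glycans, so add fluorescent concanavalin A. Whole cells also bind it, so choose a threshold using isolated nuclei and intact cells.

Each named term now has its own signal: CD45/CD16 for leukocytes, glycophorin A for erythroblasts, continuous CD41 with matching morphology for megakaryocytes, and lectin for bare nuclei. Require the other three signals to be below threshold. Divide each count by T and, separately, by input blood volume.

The expectation of abundant nuclei comes from limited tumor-cell work, so check in brightfield that yours lack cytoplasm. Lectin binding cannot distinguish maternal from fetal origin.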